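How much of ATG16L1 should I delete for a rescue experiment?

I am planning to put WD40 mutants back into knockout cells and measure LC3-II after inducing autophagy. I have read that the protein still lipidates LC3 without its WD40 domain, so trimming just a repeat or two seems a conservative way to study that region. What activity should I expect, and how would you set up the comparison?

Expect the trimmed protein to be nearly inactive. The seven repeats make one closed propeller. Taking it away leaves the rest of ATG16L1 able to work, whereas leaving a broken one attached can wipe out both canonical and single-membrane lipidation. Even FIP200 binding, whose site lies outside the propeller, can vanish. Whether misfolding or physical obstruction is responsible is unsettled.

Here is how I would proceed.

1. Choose constructs by purpose. Use K490A to impair single-membrane lipidation while keeping the Torin1 response. Remove the whole domain to ask what the domain contributes. Avoid mapping by deleting or adding repeats, since those constructs tend to fail alike.
2. Build stable lines with similar expression, always including knockout, full-length and domain-free controls. Check the full-length line against parental cells, because overexpression can suppress autophagy.
3. Harvest at 0, 1, 3, 6 and 12 hours of induction, plus 24 hours for Torin1. The domain-free protein can lag by hours, appearing dead in a lone early sample and healthy in a lone late one.
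4. Obtain flux at each time by subtracting loading-corrected LC3-II without bafilomycin from that with it. The drug cannot rescue a mutant that makes no LC3-II.
5. Examine unstimulated degradation separately, as it can be near knockout levels in an inducible line. Use an 18-hour azidohomoalanine label, a two-hour chase and a measurement 12 hours afterward. More remaining signal means less turnover. Compare untreated lines without setting each to 100%.
6. Investigate defects by co-immunoprecipitating FIP200, WIPI2 and ATG5 with and without induction. Losing either of the first two while keeping ATG5 suggests a recruitment problem. When a partial deletion underperforms the complete one, suspect the leftover fragment.

This advice has a small evidence base in HeLa cells, and some groups see little cost to removing the domain. Measure the lag in your own cells before relying on it.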